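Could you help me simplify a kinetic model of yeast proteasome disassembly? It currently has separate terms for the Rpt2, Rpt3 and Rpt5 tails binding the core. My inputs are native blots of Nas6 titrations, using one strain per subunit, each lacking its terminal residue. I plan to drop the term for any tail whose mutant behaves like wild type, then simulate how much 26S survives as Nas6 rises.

Keep the Rpt2 term until you have tested a strain missing its complete three-residue HbYX motif. Your alleles expose the Rpt3 and Rpt5 contributions but can miss Rpt2's, building a false zero into every simulation.

Make that deletion, which is viable and leaves workable amounts of 26S. Titrate 0, 0.1 and 1 µM Nas6 in ATP beside wild type, scoring loss of doubly capped particles and gain of free regulatory particle. Expect a smaller response than for the other tails. Rpt2's effect on affinity is unmeasured, so simulate a range of values.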